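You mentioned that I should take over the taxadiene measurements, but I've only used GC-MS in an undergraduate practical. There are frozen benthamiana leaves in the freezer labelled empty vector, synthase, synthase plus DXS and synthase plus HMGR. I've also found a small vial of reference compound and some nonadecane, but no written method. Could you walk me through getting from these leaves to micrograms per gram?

You'll extract with hexane, using nonadecane as an internal standard and the reference for calibration. First confirm that the vial is taxadiene and find its concentration, then book a session with the instrument's operator.

1. In a fume hood, prepare hexane containing 10 µg/mL nonadecane.
2. Grind leaves in liquid nitrogen and weigh about 100 mg, still frozen, into glass tubes. Aim for at least three plants per group, plus a tissue-free blank.
3. Add 1 mL of your solvent, shake for 30 minutes, centrifuge and transfer the clear hexane to GC vials.
4. Prepare standards from 0.5 to 50 µg/mL in the same solvent.
5. Inject 1 µL splitless at 250 °C onto an HP-5ms or similar column. Hold at 60 °C for a minute, ramp at 15 °C/min to 300 °C and hold for five minutes. Scan m/z 50 to 350 after a five-minute solvent delay.
6. Match retention time and spectrum to the reference, looking for m/z 122 and 272. Empty vector should lack this peak.
7. HMGR can raise a host compound that shares both ions and elutes about 0.1 minute earlier, inflating your result. Check the peak's front for its distinguishing ions, 218, 203, 175 and 147, and ask for HMGR-only leaves as a control. If it's present, have the operator help separate the peaks, or report that group as undetermined.
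8. Plot the standards' area ratios (taxadiene 122 over nonadecane 57) against concentration, and read off your samples.
9. Multiply by extraction volume and divide by tissue mass. For example, 2 µg/mL in 1 mL from 0.1 g is 20 µg/g fresh weight.

Try one sample per group first, diluting any above the curve and correcting for that. If the reference is unusable, report nonadecane equivalents from total ion areas.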